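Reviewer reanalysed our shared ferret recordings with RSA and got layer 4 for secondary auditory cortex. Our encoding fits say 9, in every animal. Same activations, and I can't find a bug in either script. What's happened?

Most likely both scripts are right. Encoding reweights features, while standard RSA is dominated by the highest-variance ones, so layer 9 can predict best while layer 4 matches the raw geometry better. Neither is established as correct, and replicating across animals can't settle it. I'd check in this order:

- Run RSA per animal. If it consistently gives 4, the difference is systematic and more ferrets are unlikely to help.
- Run RSA on each layer's held-out encoding predictions. If the peak moves to 9, reweighting explains it.
- Match time windows, units and normalisation, since averaging over time can shift the peak.
- Bootstrap the difference between layers over sounds, because the RSA peak may be a near tie.
- Refit with equal numbers of principal components, in case layer size favours 9.

Show the reviewer both curves. If they still differ, label each assignment with its method, and test whether secondary cortex maps deeper than primary under both. That ordering can hold even when the layers differ, so base your claim on it if it does.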